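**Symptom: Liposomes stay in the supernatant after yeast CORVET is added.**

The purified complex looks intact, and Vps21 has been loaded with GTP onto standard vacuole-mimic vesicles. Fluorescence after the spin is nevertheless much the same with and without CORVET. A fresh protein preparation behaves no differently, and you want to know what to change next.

**Remedy:** Look at the PI3P content first. Standard recipes supply 1–2 mol%, but CORVET needs around 10 mol% to tether well. Remake the vesicles at that level, subtracting the difference from PC. Retain all the other lipids of the dilinoleoyl vacuole mimic, because extra PI3P will not compensate for a stripped-down PC/PE mixture or palmitoyl-oleoyl chains. A working HOPS control cannot clear the lipids of suspicion, as HOPS is less selective. The target is approximate and lightly tested, so confirm it by titrating to 10 mol% or higher.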